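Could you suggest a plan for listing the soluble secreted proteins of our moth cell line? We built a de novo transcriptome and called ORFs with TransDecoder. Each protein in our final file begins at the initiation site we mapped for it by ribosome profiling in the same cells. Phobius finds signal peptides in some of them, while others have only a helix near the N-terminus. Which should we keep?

The standard approach is to filter on a single Phobius run, which fails when TransDecoder starts a protein too early and the displaced signal peptide is read as a transmembrane helix. Such proteins need trimming to the nearest methionine upstream of the helix and a second run. Your starts were mapped experimentally, however, so there is no spurious extension to remove. Use the results you have. Keep proteins with a signal peptide and no transmembrane helix, and exclude those with only an early helix as probable membrane proteins.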